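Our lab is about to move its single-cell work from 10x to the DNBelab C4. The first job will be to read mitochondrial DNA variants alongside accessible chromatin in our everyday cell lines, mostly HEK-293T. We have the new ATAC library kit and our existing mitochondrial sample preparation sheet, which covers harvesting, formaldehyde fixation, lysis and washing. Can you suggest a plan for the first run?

Switch your fixative to cold absolute methanol. Formaldehyde carries over badly to C4, where you should expect only around 10–20% of HEK-293T fragments to be mitochondrial. Methanol gives about 60–70%, along with higher transcription start site enrichment.

Chill the methanol beforehand, suspend the cells in 1 mL and leave them on ice for 10 minutes. Wash with cold PBS, then permeabilize for another 10 minutes on ice in buffer with 0.1% NP-40. Wash out the detergent, count the cells and take them into your new kit.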